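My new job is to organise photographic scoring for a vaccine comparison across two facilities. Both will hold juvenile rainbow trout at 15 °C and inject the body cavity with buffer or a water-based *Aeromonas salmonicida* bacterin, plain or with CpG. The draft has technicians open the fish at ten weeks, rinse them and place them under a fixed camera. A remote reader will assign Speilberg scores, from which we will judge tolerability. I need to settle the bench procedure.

The bacterin-plus-CpG group catches my eye, because nobody is due to examine it until week ten. Most trout given that combination have fluid-distended abdomens around week three, and the distension is gone by ten. Plain bacterin, meanwhile, commonly leaves single pigment spots at three weeks, without adhesions.

Earlier pictures alone won't solve this. The Speilberg scale mainly grades adhesions, leaves fluid out and brings in pigment only at grades 5–6, so my reader would correctly give reacting fish low scores. Rinsing would also wash away the fluid before the picture was taken.

What makes the fluid collect? The mechanism hasn't been established, and I can design the procedure without it. I need someone to look at the right time and write down what is there.

1. I'll book samplings at three and ten weeks at both facilities.

2. Each sampling will include uninjected and buffer-injected fish, housed like the vaccinated ones. Buffer alone gives occasional spots by ten weeks, so I can't attribute every late spot to the vaccine.

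3. I'll code the fish so that neither technicians nor reader know the treatment.

4. Technicians will record distension before cutting and abdominal fluid on opening, ahead of any rinse.

5. They will photograph any attachments between organs and body wall, as well as the fat beneath the injection site, where the spots occur.

6. The reader will assign the Speilberg score, then grade pigmentation and adhesions separately from 0 for none to 3 for extensive. Those grades miss fluid too, so the bench observations get their own columns.

7. I'll compare groups within each facility and date. More pigment or fluid than in buffer controls, with equally low scores, means the scale has missed a reaction.

I'm sending the draft back today with the early sampling and the bench observations added.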